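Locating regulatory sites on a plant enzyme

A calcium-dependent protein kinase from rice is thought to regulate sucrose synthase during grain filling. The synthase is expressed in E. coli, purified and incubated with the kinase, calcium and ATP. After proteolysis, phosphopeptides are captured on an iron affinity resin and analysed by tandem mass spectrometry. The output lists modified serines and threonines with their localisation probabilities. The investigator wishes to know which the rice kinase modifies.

Reading the list as a set of targets assumes that the synthase would otherwise yield no phosphopeptides. However, the bacterial host, contaminating kinases or instrument carryover may each supply traces that enrichment makes visible. These can make up as much as half of the identified sites, with excellent localisation probabilities. Findings vary among laboratories, and the amount must be determined for each preparation.

1. Divide one batch of synthase among at least three complete reactions and three that omit only the kinase.
2. Add a fixed amount of β-casein to each before digestion. Use the same proteolysis, enrichment, acquisition and search throughout, and analyse the controls first.
3. Record how many runs in each condition detect each site, combining overlapping peptides. Background is sporadic. A site with detection probability p is missed in n independent runs with probability (1 − p)^n. For p = 1/3, even three controls miss it 30% of the time.
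4. For that reason, integrate each phosphopeptide's peak in every run, whether or not it was identified there. Normalise to the standard and assess the kinase-to-control ratio against replicate variation.
5. Designate sites as kinase-dependent when they recur with kinase and are absent from controls. Treat apparent increases over a control signal as provisional until quantification confirms them. Leave unchanged sites unattributed, and report the control data for all sites.
6. Verify important residues by comparing radiolabel incorporation into wild-type and alanine-substituted synthase, including substrate-only and kinase-only reactions. An inactive kinase preparation tests for contaminating activity, while omitting ATP shows whether background preceded the incubation.

If the replicated controls are clean, reproducible sites may be assigned directly to the kinase preparation. Real targets can still be missed, so poorly covered regions need an independent test, such as immunoblotting. Site preference requires occupancy measurements, and regulation in the grain requires evidence from the plant.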